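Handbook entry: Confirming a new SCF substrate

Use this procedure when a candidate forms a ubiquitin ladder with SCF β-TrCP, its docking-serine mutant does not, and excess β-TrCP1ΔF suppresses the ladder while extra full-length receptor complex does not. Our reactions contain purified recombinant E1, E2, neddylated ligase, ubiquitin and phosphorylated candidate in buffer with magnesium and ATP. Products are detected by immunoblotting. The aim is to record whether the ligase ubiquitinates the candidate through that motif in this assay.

Read these results in the ordinary way. In cells or lysates, a motif mutant and a ΔF receptor can both exclude an unknown partner from one site, so their agreement establishes only motif dependence. These reactions contain only defined, purified components. There is no alternative partner to displace, and the readout is ubiquitin transfer itself, so no knockout is needed.

1. Check the proteins on a stained gel and confirm phosphorylation of the candidate. β-TrCP normally recognizes the phosphorylated motif, so poor phosphorylation can weaken the signal.
2. Prepare one master mix and add equal amounts of normal or mutant candidate. This keeps differences in input from looking like differences in recognition.
3. Include the routine reactions lacking ligase, ATP or ubiquitin. They show whether the slower bands are products of the complete reaction.
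4. Run the ΔF and full-length additions alongside at matched concentrations. In this mixture, inhibition by the fragment can be read as competition with the ligase for substrate.
5. Sample at the start and at several later times, then blot for the candidate. A single late sample can conceal differences in rate.
6. Repeat with a fresh preparation to exclude a faulty batch. If the pattern holds, record that "SCF β-TrCP ubiquitinates the candidate in vitro through its docking motif."

That completes the assay. A later claim that some cellular function needs the ligase is a separate question. Evidence on interpreting such cell experiments is mixed and comes largely from HIV-1 Vpu, so check that claim in the relevant cells by comparing normal and mutant protein after double knockout and add-back.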